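Dear colleague,

Have you ever wondered what a cell count leaves out? In the mouse corpus callosum, the marker S100B labels nearly all the recognisable astrocytes at the midline, yet many farther to the side lack it. Someone who trusts the midline staining will count too few there.

Something similar happens in mixed rat brain cultures. The lectin IB4 lights up round, activated microglia, while branched ones can sink into the background. Resting cultures then seem sparsely populated, and activation resembles cell division. Both stains earn our trust on one kind of target and are then asked about another.

That brings me to your plan.

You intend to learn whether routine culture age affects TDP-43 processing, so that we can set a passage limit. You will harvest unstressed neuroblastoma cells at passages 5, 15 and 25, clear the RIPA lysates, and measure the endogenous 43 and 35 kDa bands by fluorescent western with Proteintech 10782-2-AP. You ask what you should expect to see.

Full-length protein is your midline astrocyte, or your round microglial cell, and will probably look excellent. The fragment is the form whose visibility you haven't established. I can't predict the effect of passage, but you may get blanks at 35 kDa throughout and wrongly declare all ages equivalent.

This polyclonal can fail to show the basal fragment although its immunogen overlaps it. Even the fall of more than half that GSK3 inhibition can produce may go unnoticed. Unlike the astrocytes' missing marker, this has no known explanation, and not every lab finds it.

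Please begin with Abcam ab57105, at 1:1,000 overnight at 4°C on PVDF, with a near-infrared anti-mouse secondary. Run one early-passage lysate against both antibodies to check the difference yourself. Before the full series, make sure that its fragment stands well clear of local background in a long exposure.

With best wishes for the pilot.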